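Anything a process releases, unless it is carried off, can begin to govern that process.

Biochemists see this with proteins tethered to nickel sensors. In a tube of mildly acidic buffer, the protein steadily leaks away. In a tiny drop the loss virtually stops, probably because escaped molecules remain close enough to reattach.

Electrochemists meet a less welcome version. A platinum and nickel glucose electrode fades with repeated use, possibly because oxidized sugar clings to the nickel. A mildly negative voltage between readings limits the decline. In each instrument, material that stays behind apparently alters what happens next.

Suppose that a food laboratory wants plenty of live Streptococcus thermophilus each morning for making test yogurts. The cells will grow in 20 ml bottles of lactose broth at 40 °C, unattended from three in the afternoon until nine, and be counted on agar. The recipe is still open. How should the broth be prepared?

The bottle confines lactic acid much as the drop confines protein, and the cells, like the electrode, may deteriorate in contact with their product. A recipe chosen for rapid growth could therefore yield a cloudy bottle with few survivors. Nobody will be there to clean up overnight, so any protection must go in beforehand.

For Haemophilus influenzae, extra base works. It grows well in supplemented brain-heart infusion started at pH 9.0, with roughly fourfold more live cells at 18 hours than from pH 7.5, probably because the base neutralizes waste. Whether a yogurt bacterium benefits needs testing. Inoculate broth equally at pH 6.8, 7.5, 8.5 and 9.0, plate dilutions at nine on three mornings, and keep the starting pH that yields the most colonies.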